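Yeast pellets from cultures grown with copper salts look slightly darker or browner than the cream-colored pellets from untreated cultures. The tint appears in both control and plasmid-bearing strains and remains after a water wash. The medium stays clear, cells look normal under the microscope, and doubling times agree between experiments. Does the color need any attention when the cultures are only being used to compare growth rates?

No, the color needs no attention for a growth rate comparison. Yeast grown with copper commonly turn tan or brown, usually attributed to copper sulfide forming on the cells from the sulfide they produce. It is insoluble, so a water wash won't remove it.

The tint appears in both strains, the medium is clear, the cells look normal and your doubling times reproduce, so nothing suggests it is distorting the measurement. OD600 mainly measures light scattering, and a small, constant difference in signal per cell doesn't change the slope of log OD against time.

Carry on as you are, blanking against medium with the same copper concentration and fitting the exponential phase over the same OD range for each strain.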